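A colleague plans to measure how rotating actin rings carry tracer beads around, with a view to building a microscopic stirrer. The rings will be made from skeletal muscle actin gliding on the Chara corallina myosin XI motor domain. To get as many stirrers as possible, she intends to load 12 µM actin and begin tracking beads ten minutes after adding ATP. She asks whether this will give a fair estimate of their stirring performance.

At that loading, her bead tracks would probably describe a surface covered in streams and say little about stirring by rings. Surplus actin reduces the number of rings and roughly doubles or triples the wait for them.

She should load 2.4 µM instead, aiming for about 15 filaments/µm², and verify this by dividing the count of labelled filaments by both field area and labelled fraction. After binding, washing and ten minutes in ATP, she should score rings, cutting the actin further if streams linger. Bead tracking should begin only once rings are rotating in place.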